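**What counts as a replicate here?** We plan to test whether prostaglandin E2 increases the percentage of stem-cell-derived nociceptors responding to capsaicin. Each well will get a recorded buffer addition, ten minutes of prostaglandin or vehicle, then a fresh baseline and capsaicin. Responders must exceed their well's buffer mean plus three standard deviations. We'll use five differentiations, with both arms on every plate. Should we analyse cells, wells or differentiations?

**Best answer:** Batch variation is the usual worry, but with both arms on every plate it won't masquerade as a drug effect.

Before counting replicates, I looked at your cutoff, since it comes from a blank that physically disturbs the cells. If a blank is itself active, real signal gets written off as background. Leukaemia researchers meet this with the "inactive" control PIR3.5, which for unknown reasons kills more cells than its partner inhibitor in some lines. In nociceptors, oxaliplatin pretreatment can make buffer evoke calcium responses, lifting the cutoff and hiding agonist responders.

That requires the drug to reach the cells before the blank is recorded. Your buffer comes first, so prostaglandin cannot influence the cutoff.

Keep mean plus three standard deviations. Calculate a percentage per well, average within each arm and differentiation, and analyse the five paired differences.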